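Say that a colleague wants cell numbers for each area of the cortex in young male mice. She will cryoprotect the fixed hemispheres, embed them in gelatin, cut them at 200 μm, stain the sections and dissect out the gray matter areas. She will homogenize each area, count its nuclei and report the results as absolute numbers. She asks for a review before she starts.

Areas prepared this way sum to roughly a quarter to a third less than the opposite cortex counted whole, and her plan would never reveal it. She should leave one hemisphere per mouse uncut and count its cortex, matching boundaries and white matter. In a few pairs, she should add the cut side's white matter and trimmings within that outline to the sum. If the gap closes, she corrects only for missed gray matter. If it persists consistently, the first correction to try is multiplying each area by that mouse's intact total divided by its matched sum.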